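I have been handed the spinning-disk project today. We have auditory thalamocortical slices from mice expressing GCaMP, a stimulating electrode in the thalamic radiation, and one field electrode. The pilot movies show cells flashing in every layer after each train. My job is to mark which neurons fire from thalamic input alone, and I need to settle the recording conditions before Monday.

The usual move would be to lower the current until the widespread activity stops, but that would cost me the cells I want. Those flashes probably reflect UP states, recurrent bursts that often start below the current needed for short-latency spikes. Confocal optics will not rescue me, since calcium signals remain too slow to tell who drove each spike.

So I need strong input into a quiet network. I will monitor layer 5 and increase the current until four pulses at 40 Hz give sustained firing trial after trial in normal ACSF. Then I will perfuse high-divalent ACSF, leaving the dial alone. If the bursts vanish and the early field potential holds, I can map in that bath, averaging nine or more burst-free trials. Washout should bring the original response back.

What could still fool me? The threshold ordering has only slim support, so I will sweep intensities. GCaMP might miss single spikes, which calls for cell-attached calibration. Extra divalents may silence marginal targets, and surviving responses could still be indirect, so I will patch some to check their timing.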